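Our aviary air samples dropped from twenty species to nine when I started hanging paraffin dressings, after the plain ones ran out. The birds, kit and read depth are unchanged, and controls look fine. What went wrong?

The paraffin is the likeliest culprit. Although stickier, it can yield far fewer species than dry cotton, but which step suffers is uncertain. Greasy gauze repels aqueous buffer and holds on to dust, and paraffin melted during lysis can foul columns or beads. Your controls would miss this unless they included DNA on the same dressing. It may also collect less, especially if the pieces are smaller, since paraffin gauze often has a more open weave and its fine fibres are coated.

I'd go back to plain sterile cotton gauze from any pharmacy, matching the original area and exposure time. Don't substitute adhesive plate seals, which can give multiple off-target PCR bands.

For dressings already collected, lyse at 56°C with proteinase K, good shaking and enough buffer to cover them. Remove and squeeze out the gauze while warm, spin for five minutes at full speed, and transfer the liquid from beneath the grease to a fresh tube. Repeat the spin if needed, but avoid chilling, which precipitates SDS. If it's still greasy, try an FFPE deparaffinisation solution before lysis, on a spare first. The kit matters too: DNeasy Blood & Tissue suits dry cotton, but Zymo Quick-DNA may do better on paraffin, so compare on spares.

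To separate the causes, spike three unused pieces of each dressing with equal, small amounts of DNA from a species you don't keep, then extract and compare by qPCR, neat and diluted tenfold. If paraffin lags at both concentrations, you're losing DNA in extraction. If dilution closes the gap, it's inhibition, so dilute or clean up your existing extracts. Equal recovery points towards poorer capture, which you can check by hanging both types side by side, and which would mean resampling.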